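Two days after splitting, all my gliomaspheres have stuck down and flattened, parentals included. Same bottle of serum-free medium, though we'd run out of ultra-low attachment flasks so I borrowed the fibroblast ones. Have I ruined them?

Probably not. The borrowed flasks are almost certainly tissue culture treated, and many glioma lines attach to that surface even without serum. Two days of attachment is usually reversible.

- Tap the flask and pipette medium over the cells. If they hold on, use Accutase for three to five minutes at 37 °C.
- Dilute, spin at 200 to 300 g for five minutes, and check viability.
- Reseed at your usual density in ultra-low attachment vessels with fresh EGF and FGF. Until those arrive, untreated suspension flasks or sterile bacteriological dishes usually work, and a poly-HEMA coating helps with stickier lines.

You should see small spheres within two to four days. If you have no suitable plastic today, the cells can stay attached in their usual medium for a few more days.

Should they also flatten on true ultra-low attachment plastic, or fail to form spheres within a week, make fresh medium with new growth factor aliquots, in case the bottle has deteriorated or picked up serum. Thaw an earlier vial if that fails, or if the flasks had actually held fibroblasts before.

Give all the lines a passage or two as spheres before using them in experiments, and note the episode in your records, since attachment can temporarily shift gene expression.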